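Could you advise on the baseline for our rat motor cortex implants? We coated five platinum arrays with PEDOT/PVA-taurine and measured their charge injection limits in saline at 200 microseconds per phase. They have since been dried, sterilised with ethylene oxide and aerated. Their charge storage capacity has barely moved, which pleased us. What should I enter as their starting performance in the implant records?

Rehydrate the sterilised arrays completely and remeasure their injection limits, then enter those results. This processing tends to reduce the limit even while storage capacity appears steady, making your earlier values potentially too generous.

Deliver charge-balanced biphasic pulses in the same saline at 200 microseconds per phase. Find the current at which the final cathodic voltage, less the immediate access voltage, equals −0.6 V against Ag/AgCl. Multiply it by phase width and divide by geometric site area. Supporting data are scarce, so let each array's after-to-before ratio tell you how much it lost.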